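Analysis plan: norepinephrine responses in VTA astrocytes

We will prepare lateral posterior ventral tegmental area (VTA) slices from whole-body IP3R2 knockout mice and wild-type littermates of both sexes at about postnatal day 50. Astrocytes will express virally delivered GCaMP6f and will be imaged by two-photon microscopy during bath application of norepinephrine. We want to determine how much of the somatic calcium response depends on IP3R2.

The primary outcomes will be response size and shape. In this preparation, about nine in ten knockout somata can still respond, so a responder count would hide most of the genotype effect. Wild types mostly give large oscillations, whereas responding knockouts give a sustained rise about a third as high, with roughly half the first-minute area.

Results differ between labs for unknown reasons, and wild-type VTA somata can show no obvious response even at 40 μM. We will therefore begin by confirming that our wild-type slices respond. If they do not, we will run hippocampal slices as a positive control and draw no conclusion from silent VTA knockouts.

Both genotypes will then go through identical steps.

1. We will outline GCaMP-expressing somata at 820 nm. Fluorescence at this wavelength is independent of calcium, so selection will not favor active cells.
2. We will switch to 920 nm, collect three two-minute baseline recordings in 1 μM TTX, and apply 10 μM norepinephrine for three minutes.
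3. We will calculate ΔF/F0 = (F − F0)/F0, where F is the soma's fluorescence and F0 is its pre-drug baseline. F0 will stay fixed because a sliding baseline can erase a plateau.
4. We will define onset as the time when the whole-field signal exceeds its baseline mean by two standard deviations.
5. We will score a soma as responding if it exceeds its own baseline mean by four standard deviations during the following minute.
6. Among responders, we will compare maximum amplitude, area under the curve and trace shape over that minute. We will omit peak frequency because knockout peaks cannot be separated reliably.

Our conclusions will cover this age, this bath dose and the first minute of the response. We will treat the knockout as a partial loss of signaling and judge dependence on IP3R2 from amplitude, area and shape, with the responder fraction reported alongside.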